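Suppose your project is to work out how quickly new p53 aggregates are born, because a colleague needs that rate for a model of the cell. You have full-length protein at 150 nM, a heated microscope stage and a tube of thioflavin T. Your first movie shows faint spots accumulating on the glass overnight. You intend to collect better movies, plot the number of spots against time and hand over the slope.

Most people would first brighten things with 20 µM dye, as in a plate reader. But even 10 µM can suppress p53 assembly, so your colleague would get too low a rate. Start at 1 µM, which shows single aggregates without appreciably disturbing them. Then check it. Grow reactions in 0, 0.5, 1, 5 and 10 µM dye, and equalize the dye at the end so that staining cannot conceal inhibition. Compare counts, areas and intensities. Take your slope at the lowest concentration that shows spots live and matches dye-free growth.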